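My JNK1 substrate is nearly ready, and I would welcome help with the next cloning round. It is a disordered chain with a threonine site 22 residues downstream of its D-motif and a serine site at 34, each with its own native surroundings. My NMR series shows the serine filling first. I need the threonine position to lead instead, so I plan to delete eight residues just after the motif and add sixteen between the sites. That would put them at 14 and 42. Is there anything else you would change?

Skip the deletion and insertion. Both new positions fall within the downstream window, roughly 13 to 43 residues, where JNK1 is fairly indifferent to distance. Serine generally beats threonine there, although neighbouring residues can overturn that preference.

First, copy the flanks of your fast site onto the slow one, preserving the proline after each acceptor. This gives your reference construct. Next, change position 22 to serine and position 34 to threonine. Do not delay a site by moving it ahead of the motif, where it may never fill.

Identify the signals using one alanine substitution per site. Fit p(t) = 1 − exp(−kt), running for at least 3/k_slow to confirm near completion. Obtain k_fast/k_slow for both proteins, since the serine advantage is not fixed. A ratio near 10 leaves the late site about one fifth modified when the early one reaches 90%.

Should reversal fail, transplant the whole fast segment to position 22 and the original slow segment to 34. Experience elsewhere is mixed and this may not suit your scaffold, so confirm the reversal before building on it.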